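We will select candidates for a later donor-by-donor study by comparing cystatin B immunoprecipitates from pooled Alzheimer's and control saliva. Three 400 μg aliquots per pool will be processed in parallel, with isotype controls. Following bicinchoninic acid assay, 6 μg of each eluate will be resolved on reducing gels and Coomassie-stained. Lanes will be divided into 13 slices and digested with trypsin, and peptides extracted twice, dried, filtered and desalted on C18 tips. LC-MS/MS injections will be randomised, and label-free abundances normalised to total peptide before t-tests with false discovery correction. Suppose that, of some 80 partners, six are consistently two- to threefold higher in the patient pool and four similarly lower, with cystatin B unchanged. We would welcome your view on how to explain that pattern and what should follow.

The first thing I would consider is what the beads and antibody contribute besides capture. Their surfaces bind sticky salivary proteins, and any antibody that elutes counts towards your 6 μg and your total peptide signal. However, the isotype controls address background binding, and a loading or normalisation error would tend to move most partners together. Changes in both directions, with the bait and some 70 partners steady, fit that poorly.

Staining, slicing, drying, filtering and C18 cleanup all lose some peptides selectively, and gel handling adds keratin. To create your pattern, those effects would need to differ two- to threefold between pools, repeatedly, for particular proteins. That is unlikely with parallel processing and randomised injections, although I would check any keratin hits separately.

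Pooling sets the more important limit. Your three aliquots measure technical variation, so the t-tests show that these two pools differ. A single donor with inflamed gums or low salivary flow could supply a twofold change in a pool. That restricts the claim, but it is exactly what your next study will resolve.

I would read the pattern as real differences between the pools in the proteins recovered with a similar amount of cystatin B. The simplest explanation is that those partners differ in salivary abundance, with altered association as the alternative. Take all ten forward, provided they are clearly enriched over the isotype controls. Measure each in both input saliva and immunoprecipitate from individual donors, relative to recovered cystatin B, and record age, medication, oral health and flow rate. That will separate abundance from association and show which changes track Alzheimer's disease.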